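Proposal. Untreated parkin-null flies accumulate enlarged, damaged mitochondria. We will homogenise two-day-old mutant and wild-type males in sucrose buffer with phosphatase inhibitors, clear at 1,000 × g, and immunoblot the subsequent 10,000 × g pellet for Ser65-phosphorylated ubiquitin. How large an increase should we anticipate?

Review. Dephosphorylation is the obvious fear, but your inhibitors address it. I am more concerned that collection depends on particle size, because such methods undersample anything unusual. Standard seawater filters, for example, let the tiniest microbes through, so a census of the filter makes them seem scarcer than they are.

Here the unusual members are the damaged mitochondria bearing the mark, which probably settle too early or fragment and stay suspended. Expect little increase, even though the animals contain a large one.

To see it, replace enrichment with whole-animal detergent lysis. Bead-beat ten flies directly in 180 µL of cold RIPA buffer with protease and phosphatase inhibitors. After ten minutes on ice, clear twice at 21,000 × g and load 30 µg. Prepared this way, mutants give a strong signal and young wild types almost none.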